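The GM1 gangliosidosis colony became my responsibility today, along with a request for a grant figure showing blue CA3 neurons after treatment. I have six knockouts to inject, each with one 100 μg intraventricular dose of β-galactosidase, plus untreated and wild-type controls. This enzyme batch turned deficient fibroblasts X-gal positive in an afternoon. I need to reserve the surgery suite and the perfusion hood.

The fibroblasts tempt me to perfuse within a day, but cells in a dish are bathed directly in enzyme. In the brain, I should expect mostly perivascular staining that early, with hippocampal neurons needing about two days.

I will therefore reserve the hood for 48 hours after surgery for four mice. The other two will wait until 96 hours, because the timing rests on limited evidence and arrival could be slower here. If the first sections show only blue vessels, I will wait for that later pair before judging delivery.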